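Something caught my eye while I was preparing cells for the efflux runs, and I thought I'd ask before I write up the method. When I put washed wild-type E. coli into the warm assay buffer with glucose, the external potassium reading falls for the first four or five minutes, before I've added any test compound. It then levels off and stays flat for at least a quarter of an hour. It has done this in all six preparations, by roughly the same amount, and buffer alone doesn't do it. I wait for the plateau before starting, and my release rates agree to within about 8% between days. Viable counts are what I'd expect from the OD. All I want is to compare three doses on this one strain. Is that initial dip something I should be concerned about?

No, that dip is what healthy cells should do. E. coli lose some potassium during washing, especially in cold or potassium-free buffer, and pump it back in once they are warm and have glucose. The plateau is where uptake balances leakage. With a consistent dip, a flat buffer blank, the expected viable counts and rates agreeing to about 8%, you have a sound assay, and waiting for the plateau is the right way to run it.

For the dose comparison, keep the cell density, washing and time of addition constant, and take the last minute or two of the plateau as each run's baseline. Run all three doses and a vehicle control on each preparation, with the same final solvent concentration, and vary the order between days so that the age of the suspension doesn't track with dose. Three or more independent preparations would be usual. If you use an electrode, convert millivolts to concentration before fitting the initial slopes, since the response is logarithmic.

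If you don't already, it is handy to measure total potassium by boiling a matched aliquot for about ten minutes and reading it once it has returned to assay temperature. You can then express release as a percentage of the cellular pool, which is the total minus your baseline. That is optional for ranking three doses, but makes the numbers easier for others to use.

For the method, something like this would cover it: "Washed cells were equilibrated in prewarmed assay buffer containing glucose. External potassium fell during the first 4 to 5 min, consistent with reuptake of potassium lost during washing, and then remained stable for at least 15 min. Test compound was added once this plateau was reached, and release was measured relative to it."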